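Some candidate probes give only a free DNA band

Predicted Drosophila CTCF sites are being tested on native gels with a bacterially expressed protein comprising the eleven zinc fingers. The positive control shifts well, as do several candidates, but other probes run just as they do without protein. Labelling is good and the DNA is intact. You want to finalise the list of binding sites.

The construct may be responsible. Isolated fingers can shift some genuine sites and miss others, so a working positive control does not validate these negatives.

Repeat the assay with full-length GST-CTCF, which can be purified in active form from E. coli. Check that the fusion is undegraded, then add increasing amounts to each doubtful probe. Run a known site, an unrelated probe and GST alone alongside. If these controls are clean, accept any new shift as binding. Reject a candidate only when the full-length series shifts the known site and leaves that candidate unmoved.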